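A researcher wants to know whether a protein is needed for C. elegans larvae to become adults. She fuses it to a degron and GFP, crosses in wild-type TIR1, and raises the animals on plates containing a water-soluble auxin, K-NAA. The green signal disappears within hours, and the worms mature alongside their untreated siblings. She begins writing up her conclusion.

**Question 1. Can she call the protein dispensable?**

She cannot yet. The same strain can reach adulthood on one auxin and arrest on another. Neither K-NAA nor IAA is consistently stronger, and GFP loss does not predict the outcome, possibly because the imaged cells are not those responsible for arrest. Few proteins have been compared, so how often this happens is unknown.

**Question 2. What should she set up next?**

She should put the tagged strain and its TIR1-only parent on four media: 4 mM IAA, matched ethanol (1% for a 400 mM stock), 4 mM K-NAA and plain medium. She should stage at least 100 synchronized animals per condition daily through day four, inspect adult gonads, and check GFP in several tissues after at least two hours.

**Question 3. How should she read the outcome?**

Reproducible arrest on either auxin, with healthy controls, indicates a requirement. Only normal development with verified depletion on both supports "no requirement detected." An important negative also needs a null allele, because invisible residual protein may suffice.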